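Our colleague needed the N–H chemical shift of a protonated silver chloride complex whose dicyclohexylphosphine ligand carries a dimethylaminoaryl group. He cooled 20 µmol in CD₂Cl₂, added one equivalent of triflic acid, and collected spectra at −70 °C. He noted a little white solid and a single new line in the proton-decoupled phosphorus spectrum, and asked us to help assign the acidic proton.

The solid and the singlet suggest that AgCl has precipitated and the proton is on phosphorus. Look for a proton doublet around 6–7 ppm, split by nearly 500 Hz. Cooling does not prevent this loss, and HBF₄, though untested, would probably do no better.

Repeat the experiment with HCl. Its chloride apparently converts the bound silver into a dichloroargentate, which stays on phosphorus while nitrogen takes the proton.

Record a fresh 20 µmol sample at −70 °C, add 5 µL of 4 M HCl in dioxane in a dry ice bath, and return it cold to the probe. Do not discard it if the phosphorus signal is shapeless. Raise the temperature to −60 °C, then −50 °C, looking for a broad doublet that survives proton decoupling. That splitting shows retained silver. Further warming risks decomposition. Assign the N–H, expected near 10 ppm, by ¹H–¹⁵N HSQC.

Report the product as a probable zwitterion, since that assignment depends on calculations. Experience covers only one ligand, so repeat a spectrum at each temperature to check stability.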